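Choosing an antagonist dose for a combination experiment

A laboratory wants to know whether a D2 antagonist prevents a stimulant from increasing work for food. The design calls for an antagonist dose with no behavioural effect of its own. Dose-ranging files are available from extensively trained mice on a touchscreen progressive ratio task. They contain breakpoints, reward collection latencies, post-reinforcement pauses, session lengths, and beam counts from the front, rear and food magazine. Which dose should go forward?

Most investigators would pick the highest dose that leaves breakpoint and latencies at vehicle levels. That dose may already suppress movement. Well-practised, cued actions, including reward collection, can survive dopamine blockade that cuts spontaneous activity by something like a quarter. An apparent reversal of the stimulant's effect could then partly reflect two opposing effects on activity. Select the dose as follows.

1. Set two separate criteria, one for trained performance and one for spontaneous movement. Expect that a marginal dose may pass the first and fail the second.

2. For every session, calculate each zone's rate as beam breaks divided by minutes. Raw totals mislead because animals that persist longer have more time to cross beams.

3. Express each rate as a percentage change, 100 × (drug rate − vehicle rate) / vehicle rate. Use the same mouse's vehicle sessions from that drug series, since baselines can shift between experiments. Examine confidence intervals as well as means.

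4. Classify any dose that reliably lowers these rates as active, however normal the task looks. Carry forward a dose that meets both criteria. If none does, drop the claim that the antagonist does nothing alone. Include an antagonist-only condition either way.

5. Check the dose at the delay you will actually use. With a poorly penetrating drug such as sulpiride, a longer wait can bring out a breakpoint effect.

6. Keep the zones separate in the combination experiment. A breakpoint change accompanied only by a front change suggests altered engagement, whereas a fall in every zone raises the possibility of general motor suppression. Confirm the conclusion with another D2 antagonist.

Support for this order of sensitivity is limited, and it does not hold for every regimen. Repeat the comparison if training is brief, the response is more effortful or the drug class differs.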